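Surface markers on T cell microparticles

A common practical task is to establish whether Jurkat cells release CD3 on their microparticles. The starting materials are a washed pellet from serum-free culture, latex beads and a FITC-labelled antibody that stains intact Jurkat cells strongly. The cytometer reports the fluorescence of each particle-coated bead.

The usual first move is an isotype comparison. Yet anti-CD3 can exceed both isotype and particle-free controls merely by adhering to vesicles. The proper baseline is the same antibody on equal amounts of identically handled microparticles from verified CD3-negative cells, such as B cells and monocytes. Subtract this baseline, and accept only differences that repeatedly exceed its spread between preparations.

Check separately whether the antibody binds blocked beads alone, as laboratories disagree about how well blocking works. Where binding persists, try labelling and washing the particles before attaching them. Both sequences require the CD3-negative baseline.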